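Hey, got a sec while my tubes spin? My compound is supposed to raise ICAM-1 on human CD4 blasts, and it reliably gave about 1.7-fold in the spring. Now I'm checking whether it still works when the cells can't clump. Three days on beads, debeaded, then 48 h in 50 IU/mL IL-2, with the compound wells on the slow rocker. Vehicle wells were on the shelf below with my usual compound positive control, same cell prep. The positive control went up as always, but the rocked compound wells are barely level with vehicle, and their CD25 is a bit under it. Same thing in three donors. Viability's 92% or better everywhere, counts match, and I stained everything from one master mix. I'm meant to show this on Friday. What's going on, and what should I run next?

My best bet is that rocking lowers baseline ICAM-1 and your compound may still be working. Gentle agitation can lower both ICAM-1 and CD25 on activated CD4 cells, even with IL-2 and normal growth. This varies between labs, so check it with a rocked vehicle. You're comparing rocked compound with static vehicle, which can't separate the two effects. If rocking dropped the baseline by about 40%, a full 1.7-fold rise would land right at static vehicle.

There are three explanations worth considering:

- Rocking reduces activation generally, which fits your lower CD25. Clustered blasts share contact signals and cytokines that added IL-2 may not replace, though that mechanism is unproven.
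- The compound really does need clumping. That remains possible, but these data can't show it.
- The rocker changes the culture through motor heat, evaporation or shear. Check the temperature in a dummy plate, and fill the outer wells with PBS.

Your positive control, viability and shared master mix make bad compound, cell death and staining unlikely.

Next, run vehicle and compound both static and rocked, in triplicate from one prep, on identical plates at the same shelf height. Keep density, volume, solvent and IL-2 matched. Photograph the wells before harvest, because slow rocking can gather cells in the middle instead of separating them. Stain ICAM-1 and CD25 at the split and at 48 h, gate on live singlets, and use median intensity, since cells can dim while staying positive. Calculate compound over vehicle within each condition and donor.

Expect rocked vehicle to fall below static vehicle for both markers. If it does and the ratio stays near 1.7, the compound works despite rocking. If the rocked ratio is near 1, rocking blocks the response, and an intermediate ratio suggests a partial block, but either could reflect motion, lost contact or lower activation. To test clumping itself, use static wells with a blocking anti-CD18 or anti-CD11a antibody at about 10 µg/mL versus isotype, each with and without compound. This is also your fallback if rocking doesn't disperse them.

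If you have blasts ready by Wednesday morning, you can get one donor read by Friday, but starting fresh takes five days. Otherwise, show that the static effect reproduces in three donors, and present the rocked result as unresolved pending its vehicle control. Don't label it as clumping dependence yet.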